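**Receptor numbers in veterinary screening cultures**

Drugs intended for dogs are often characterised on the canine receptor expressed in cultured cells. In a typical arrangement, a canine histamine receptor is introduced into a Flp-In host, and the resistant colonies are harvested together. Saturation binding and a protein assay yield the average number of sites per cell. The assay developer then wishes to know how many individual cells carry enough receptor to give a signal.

The average cannot settle this. Despite a common insertion site and drug selection, expression of some receptors extends from undetectable to very high within one pool. Regard the distribution as unknown until cells have been stained alongside the parental host. Meanwhile, compare a narrow model with mixtures in which a fraction f, such as 0.25 or 0.5, lacks receptor and the remainder vary widely around the average divided by (1 − f). If the models lead to different decisions, measurement is required. Rely on the narrow model alone only after seeing one tight positive peak.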